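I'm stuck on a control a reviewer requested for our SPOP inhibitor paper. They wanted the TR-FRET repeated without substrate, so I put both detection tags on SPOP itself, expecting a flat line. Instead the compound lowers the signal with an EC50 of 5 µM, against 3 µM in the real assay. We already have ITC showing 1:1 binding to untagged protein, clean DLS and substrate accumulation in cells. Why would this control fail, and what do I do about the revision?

The control may be reporting real binding, because it still contains SPOP. Your ITC supports binding, clean DLS makes aggregation unlikely, and one binding event could give both 3 and 5 µM. GST tags and SPOP's BTB domain both dimerise, so if your construct has either, some signal could pass between subunits, and a ligand could alter their arrangement. That mechanism is plausible but unproven, and less likely with a monomeric MATH domain.

You still need to exclude interference, either optical, through quenching or absorbance, or from disruption of tag recognition, particularly with nickel chelate detection.

To separate these, titrate the compound against a tag-only control, such as His-GST if those are your tags. Use the same protein concentration, reagents and buffer as for dual-tagged SPOP, with a starting signal near the real assay's. Check your raw channels and the compound's absorbance spectrum too. If the tag-only control also loses signal at similar doses, it is interference. Falling donor counts suggest an optical effect, calling for different fluorophores, while steady donor counts suggest an acceptor or tag problem, calling for different labelling. If only SPOP responds, that fits your ITC. Should you need the mechanism, test a binding-site mutant and run SEC-MALS with and without compound.

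For the revision, I would measure competition by an independent method whatever the outcome, because binding alone doesn't prove displacement. Since ITC already works, titrate substrate peptide into SPOP with and without near-saturating compound, matching DMSO and compound in cell and syringe. A competitor should weaken apparent peptide affinity by roughly the amount its own Kd predicts. SPR with immobilised substrate is a good alternative if protein is limited. Fluorescence polarisation is quicker but needs its own interference checks.

Show the reviewer both controls alongside the ITC, explain why dual-tagged SPOP can respond to a binder, and add the new measurement. If the tag-only control also fell, replace the TR-FRET potency and recheck any analogues ranked by that assay. If competition holds, your conclusion stands. If it doesn't, describe the compound as a SPOP binder, and test whether substrate accumulation depends on SPOP before claiming a mechanism.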